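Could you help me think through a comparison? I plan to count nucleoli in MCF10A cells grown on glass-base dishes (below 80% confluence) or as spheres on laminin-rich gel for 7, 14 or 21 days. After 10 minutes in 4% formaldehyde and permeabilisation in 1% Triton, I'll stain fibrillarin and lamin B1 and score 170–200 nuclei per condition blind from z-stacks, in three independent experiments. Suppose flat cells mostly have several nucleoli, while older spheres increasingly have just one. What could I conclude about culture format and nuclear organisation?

Let's start with what this staining and counting method was built for: thin monolayers, where reagents reach every nucleus and the optics are good. Do our spheres share those properties? Largely, yes. MCF10A acini are small, often become hollow, and should be well permeabilised by 1% Triton. Still, we could lose faint nucleoli at depth or merge two along z. To turn several into one, that loss would have to be severe. Crisp lamin rims, bright fibrillarin and similar counts on the near and far sides would make it an implausible explanation.

Next, could crowding distort our flat baseline? Cells inside dense islands may slow down, but below 80% confluence most should still be cycling. Any arrest would probably lower their counts, shrinking our difference, and crowding on glass cannot explain a trend among spheres.

Then we have to ask what changes along with format. Our flat cells are proliferating, while acini polarise and largely stop dividing by about two weeks. Nucleoli re-form as several bodies after mitosis and can then fuse, so arrest could account for much of the shift. That would be a real biological route to the result, although it limits which cause we can name.

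So we can conclude that nucleolar organisation depends on culture conditions, with cells shifting towards a single nucleolus as spheres mature on laminin-rich gel. The design supports that as it stands. To claim that three-dimensional architecture acts independently of growth arrest or matrix signalling, we would need comparisons with arrested and laminin-treated monolayers.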